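How much can a method tell me about its own error? Chemists classify molecular rings by calculated magnetic shielding. For some excited hydrocarbons, a popular method passes its diagnostic yet labels rings differently from a more elaborate calculation, for reasons still unsettled.

Evolutionary biologists date lineages by resampling one DNA alignment. Reprocessing the sequences can move the age far outside its interval, because every resample inherited the original processing. Both checks stay inside the method being checked.

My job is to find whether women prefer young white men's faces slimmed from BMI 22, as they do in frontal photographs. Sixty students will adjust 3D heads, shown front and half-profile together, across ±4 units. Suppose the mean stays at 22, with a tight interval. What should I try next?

I would be comparing across methods with an interval that covers only one. My raters are the resamples and my display is the alignment, so further recruitment would probably repeat the answer, and I might wrongly announce a failed replication.

My reading can't supply the direction. That is a fact about these faces: two-view 3D is set about 1.4 units heavier than photographs, enough to erase the slimming, while new raters or prototype faces shift it only 0.1 to 0.2. Nobody knows why.

So I would build matched frontal photographs of the same men, have each woman adjust both formats in randomized blocks, and average her paired differences. I would test each format against 22 separately, and inspect individual trials, since indifference also averages to the midpoint.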